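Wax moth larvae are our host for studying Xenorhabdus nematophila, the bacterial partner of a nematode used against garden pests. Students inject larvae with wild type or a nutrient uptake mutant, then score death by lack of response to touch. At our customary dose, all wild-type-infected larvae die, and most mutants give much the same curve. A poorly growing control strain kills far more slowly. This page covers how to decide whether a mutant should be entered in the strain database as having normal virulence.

Make that entry only after testing at a dose that a few larvae survive when given wild type. With a very lethal bacterium, even tens of cells may be enough for a partly disabled strain to kill on schedule. The slow control cannot exclude this, because a gross defect can show under conditions that conceal a modest one.

1. Inject a descending threefold series of wild type until survivors appear. Cell counts alone cannot tell you where the larvae begin to cope.
2. Select the dose that kills roughly 90–95% and another about three times larger. Run all strains at both, aiming for more than 50 larvae per group. This step matters most, because one dilution can change the verdict.
3. Work out how many larvae will receive nothing. For a mean of m cells, that fraction is exp(−m), and the coefficient of variation is 1/√m. Ten cells gives a tolerable 32% variation with almost no misses. Three cells leaves 5% uninfected, which could account for your survivors.
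4. Plate every suspension, because a slightly underdosed strain looks weak near the threshold.
5. Keep scoring well after the customary endpoint, so that late deaths are not counted as survival.
6. Use a log-rank test to compare each mutant with same-day wild type, separately by dose. Record time to death and final survival. A defect at both doses suggests a larger contribution than one confined to the lower dose.
7. Repeat from independent cultures and restore the gene if possible, to exclude culture effects and unrelated mutations.

Until then, enter "no difference was detected at this dose." This approach rests on limited work in flies, so let your own titration set the larval doses. If many larvae already survive wild type, further dilution is unlikely to help. The entry applies to injection only.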